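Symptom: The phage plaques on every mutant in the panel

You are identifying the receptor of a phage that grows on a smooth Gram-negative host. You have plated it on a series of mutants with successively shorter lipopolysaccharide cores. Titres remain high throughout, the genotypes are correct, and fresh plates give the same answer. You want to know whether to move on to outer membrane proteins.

This pattern can arise because the core is unnecessary, or because shortening it also removes O-antigen and uncovers a protein that provides another way in. In the second case, wild-type infection may depend entirely on a core sugar. Further truncations cannot separate these explanations, and nobody knows how common the second is.

**Remedy.** Remove a side branch while leaving O-antigen in place. Use ΔwaaB in Salmonella Typhimurium, or find the appropriate branch gene for your core type. Confirm a wild-type ladder by silver staining, and prepare a complemented strain.

Express the branch mutant's titre as a fraction of the wild-type titre. Express truncation titres relative to a rough strain with a complete core, such as ΔwaaL. Because good plaquing can hide weak binding, determine 1 − (supernatant titre / cell-free control titre) on every strain, initially after 20 minutes at 0.01 phage per cell.

**Interpretation.** If the smooth branch mutant resists infection and complementation reverses this, the sugar is required, whatever the original panel showed. If it remains sensitive, main-chain requirements are still unknown. Test any proposed protein receptor by deleting it from smooth as well as rough cells.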